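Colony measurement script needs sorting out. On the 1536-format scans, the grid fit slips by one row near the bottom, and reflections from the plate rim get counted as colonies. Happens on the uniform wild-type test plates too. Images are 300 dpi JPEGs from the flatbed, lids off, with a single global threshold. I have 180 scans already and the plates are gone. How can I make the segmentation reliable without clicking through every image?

Fit a rigid grid first, then measure colonies only inside its cells. The rim reflections are probably being taken for a row and pulling the fit off, so both faults may share a cause, and your scans should be recoverable.

Find the plate, correct its rotation and mask the rim. Fit exactly 32 by 48 positions with a 2.25 mm pitch, which is about 26.6 pixels at 300 dpi. Keep that as a float, since rounding to 27 accumulates roughly half a row of error down the plate. Estimate the pitch and angle from interior colonies with a robust affine fit, then choose the offset that puts all 32 rows on the agar. If the plates sat in a fixed position, start from one hand-marked template.

Replace the global threshold with background subtraction, using a top-hat filter two or three pitches wide, followed by local thresholding with a minimum contrast so empty cells stay empty. Keep the roughly round object nearest each centre. Where glare covers a colony, record it as missing rather than zero.

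Tune on the wild-type plates, then run all 180, saving overlays and flagging large fit residuals or unusually empty edge rows. Inspect those and ten random others. If it still misbehaves, try the R package gitter on the cropped images, or click four corner colonies on just the failures.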